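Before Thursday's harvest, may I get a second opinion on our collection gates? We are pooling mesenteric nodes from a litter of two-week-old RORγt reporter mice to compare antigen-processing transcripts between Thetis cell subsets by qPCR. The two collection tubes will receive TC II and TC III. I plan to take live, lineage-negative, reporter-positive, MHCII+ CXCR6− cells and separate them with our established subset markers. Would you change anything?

Thetis subsets differ in RORγt expression, and TC I have so little that requiring the reporter drops nearly half of them in nodes like yours. That matters when the target is all TC I, which calls for an MHCII-high, NCAM1+ gate independent of the reporter.

You are collecting TC II and TC III, both of which express enough RORγt for conventional gating, so keep your plan. Set the positive threshold using a mouse without the reporter, select your RORγt+ MHCII+ CXCR6− population, and sort the two subsets with your usual markers.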